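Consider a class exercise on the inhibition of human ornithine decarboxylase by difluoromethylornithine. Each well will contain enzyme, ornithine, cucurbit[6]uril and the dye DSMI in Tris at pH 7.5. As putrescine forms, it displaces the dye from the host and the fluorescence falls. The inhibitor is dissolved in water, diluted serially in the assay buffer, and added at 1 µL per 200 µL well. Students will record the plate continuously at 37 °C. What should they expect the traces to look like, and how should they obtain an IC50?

Expect uninhibited wells to start bright and grow dimmer, with the decline becoming slower as the inhibitor concentration rises. Fully inhibited wells should resemble wells without enzyme.

This reporter does have a weakness when compounds are delivered in DMSO. The solvent dims the host-dye complex even without enzyme, and a routine 0.5% can erase most of the difference between wells with and without product. A matched vehicle control cannot bring that difference back. In this exercise, however, the stock is made in water and diluted in buffer, so no DMSO reaches the plate. The ordinary one-well assay is the right choice, and it proceeds as follows.

1. Prepare a series of inhibitor concentrations spanning little to nearly complete inhibition, with three wells for each.
2. Include uninhibited wells and enzyme-free wells, giving both 1 µL of buffer in place of inhibitor.
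3. Add enzyme-free wells containing the highest inhibitor concentration, with and without putrescine, to confirm that the compound itself leaves the readout alone.
4. Preincubate enzyme and inhibitor with the reporter at 37 °C for a fixed time. Keep this time identical across wells, because difluoromethylornithine inactivates the enzyme progressively.
5. Start the reactions with ornithine and record fluorescence at regular intervals.
6. Fit the early, approximately straight part of each trace over the same interval, and subtract the slope of the enzyme-free wells.
7. Calculate percent activity as 100 × (corrected slope with inhibitor) / (corrected slope without inhibitor).
8. Plot activity against the logarithm of concentration, fit a sigmoidal curve, and report its midpoint together with the preincubation time.

Running the reaction separately and diluting it into the reporter would add a transfer, consume more enzyme and substrate, and sacrifice the continuous trace, with no solvent problem to solve. Keep everything in one well and take the IC50 from the initial slopes.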